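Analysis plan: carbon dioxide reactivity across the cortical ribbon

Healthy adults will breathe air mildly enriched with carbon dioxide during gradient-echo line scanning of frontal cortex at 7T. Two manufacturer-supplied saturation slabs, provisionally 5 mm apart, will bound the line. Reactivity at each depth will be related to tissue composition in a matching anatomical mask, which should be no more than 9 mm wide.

Drawing the mask from the slab gap is customary, but omits contributing tissue, because human 7T lines are wider than that gap by a set-up-dependent amount. We will instead obtain full width at half maximum and retained centre signal from phase-encoded images with and without saturation, beginning at +5 mm. The gap will be lowered stepwise as needed to reach 9 mm. Because this also removes signal within the line, overlap will be allowed only while centre signal remains adequate. Each participant's mask will take the width measured at their final setting.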